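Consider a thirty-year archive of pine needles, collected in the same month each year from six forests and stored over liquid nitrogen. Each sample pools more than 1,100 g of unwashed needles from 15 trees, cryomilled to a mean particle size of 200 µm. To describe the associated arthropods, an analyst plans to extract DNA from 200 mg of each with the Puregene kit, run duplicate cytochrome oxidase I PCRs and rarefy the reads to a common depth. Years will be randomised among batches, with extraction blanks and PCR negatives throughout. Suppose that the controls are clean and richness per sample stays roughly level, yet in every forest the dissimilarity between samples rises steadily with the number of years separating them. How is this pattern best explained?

The pattern is best explained by gradual turnover in the arthropod communities. Taxa disappear and others arrive at roughly matching rates, so composition drifts while richness stays level.

One might wonder whether 200 mg can represent more than a kilogram of needles. At 200 µm, however, that portion contains roughly tens of thousands of well-mixed particles. Some rare taxa will still be missed by chance, but this affects samples one year apart just as it does samples thirty years apart. It adds a background level of dissimilarity and cannot produce a steady rise with separation, let alone in all six forests.

The design supports the same reading. Collecting in a fixed month limits seasonal differences, randomisation prevents batch effects from tracking year, and rarefaction equalises sequencing depth. Storage over liquid nitrogen preserves DNA, consistent with the oldest samples being as rich as the newest. These forests have kept a similar number of detectable arthropod taxa while the identities of those taxa have progressively changed.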